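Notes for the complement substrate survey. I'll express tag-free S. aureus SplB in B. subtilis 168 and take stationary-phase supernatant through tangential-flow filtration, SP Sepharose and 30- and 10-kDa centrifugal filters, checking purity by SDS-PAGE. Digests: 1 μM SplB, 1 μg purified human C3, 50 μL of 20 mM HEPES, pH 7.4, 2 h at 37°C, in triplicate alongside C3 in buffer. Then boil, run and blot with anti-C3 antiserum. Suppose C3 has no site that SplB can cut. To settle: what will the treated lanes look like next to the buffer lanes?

The treated lanes will probably still show extra fragments and a weaker C3 α-chain, while the buffer lanes stay intact. Strain 168 secretes several proteases in stationary phase, and subtilisin, at about 28 kDa, could accompany SplB through cation exchange and these coarse filters. Would a trace matter? Contamination of 0.1–1%, easily missed on a gel, gives roughly 1–10 nM broad-specificity protease against about 100 nM C3, enough for visible cleavage in two hours. Triplicates share the contaminant and buffer lanes lack it, so it would look like SplB activity. Add identically purified, catalytically inactive SplB and an empty-vector preparation, and preferably switch to a protease-deficient host.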